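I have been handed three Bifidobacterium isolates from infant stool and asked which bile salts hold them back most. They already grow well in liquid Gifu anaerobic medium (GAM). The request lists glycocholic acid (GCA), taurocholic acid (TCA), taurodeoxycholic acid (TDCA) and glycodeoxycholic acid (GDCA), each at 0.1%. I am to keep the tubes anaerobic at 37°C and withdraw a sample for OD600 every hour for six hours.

An OD600 reading describes a culture only if the sample represents the whole tube, so my cultures have to stay liquid until hour six. GAM with 0.1% GDCA can gradually turn solid, even when it looks normal at inoculation. I could not tell how large the resulting error was, or which way it ran. A blank would not correct it, and plating would depend on the same faulty sample.

This is what I will do.

1. I will lower GDCA to 0.05%, which should allow six hours of sampling. GCA, TCA and TDCA stay at 0.1%. TDCA shares GDCA's deoxycholate core but remains usable at that level.
2. Since the request is for a ranking, I will add a set with all four at about 1 mM, close to 0.05% for GDCA.
3. Before the real run, I will incubate every condition for six hours with and without cells, tilting and pipetting hourly. A gel in sterile tubes implicates the medium. A gel only in inoculated tubes suggests acidification or bile salt hydrolysis.
4. If anything thickens, I will discard its readings, reduce the concentration and retest. If we need answers at 0.1% GDCA or above, I will find the minimum inhibitory concentration on MRS agar, covering about 0.1–0.75% anaerobically for five days, after checking that these isolates grow on it.
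5. For each hour, I will calculate 100 × treated OD600 / bile-free control OD600 from blank-corrected values. That is relative turbidity, so any claim of killing needs colony counts.

The evidence for solidification is thin, and its timing and cause are unsettled. My pilot will tell me whether 0.05% works with bifidobacteria and our batch of GAM.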